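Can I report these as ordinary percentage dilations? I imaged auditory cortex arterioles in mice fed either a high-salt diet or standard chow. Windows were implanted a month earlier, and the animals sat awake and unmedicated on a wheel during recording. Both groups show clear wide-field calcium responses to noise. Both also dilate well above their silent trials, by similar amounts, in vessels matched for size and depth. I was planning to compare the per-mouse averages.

Your mice were awake and unmedicated, which settles the main concern. Chlorprothixene sedation can almost erase arteriolar dilation despite normal-looking calcium signals, hiding group differences. That is why about 1% isoflurane without it is advised when animals cannot be awake. Reports vary across labs, so controls should always be checked against silence, as you have done.

With no sedative involved, go ahead. Calculate 100 × (peak diameter − baseline diameter) / baseline diameter from trial averages, compare the per-mouse values, and report the difference between diets with its confidence interval.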